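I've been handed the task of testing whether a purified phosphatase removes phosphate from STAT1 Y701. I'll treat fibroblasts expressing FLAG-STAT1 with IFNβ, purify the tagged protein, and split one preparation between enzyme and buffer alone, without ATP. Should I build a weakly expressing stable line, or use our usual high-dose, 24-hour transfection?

The second option floods cells with a signaling protein, and that can uncouple its modification from the proper stimulus. In some hands, abundant STAT1 becomes phosphorylated on Y701 even in cells lacking the type I interferon receptor. Anyone treating that band as a measure of receptor activity could underestimate induction or miss a defect.

It may well happen in my dishes, but it misleads only if I draw conclusions about how the phosphate got there. I am asking whether an enzyme takes it off. Both tubes start with the same material, and phospho-Y701 is the same modification whichever kinase made it.

A stable line would cost weeks and probably yield less substrate. I'll use the usual transfection, purify one batch, and compare phospho-Y701 over total STAT1 between the enzyme and buffer tubes.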